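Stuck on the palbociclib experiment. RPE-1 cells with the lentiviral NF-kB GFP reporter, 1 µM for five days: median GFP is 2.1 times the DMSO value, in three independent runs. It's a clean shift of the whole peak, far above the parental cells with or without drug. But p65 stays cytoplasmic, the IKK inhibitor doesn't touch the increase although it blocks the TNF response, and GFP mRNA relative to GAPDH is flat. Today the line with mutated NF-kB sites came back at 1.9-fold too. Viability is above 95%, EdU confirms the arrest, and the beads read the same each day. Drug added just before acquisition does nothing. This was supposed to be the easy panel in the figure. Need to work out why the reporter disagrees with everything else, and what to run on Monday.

The cells are almost certainly just bigger. Palbociclib-arrested RPE-1 cells keep growing, and flow measures total GFP per cell, so twice the volume gives twice the signal. That fits the mutant reporter and flat mRNA. Relative to the mutant, my induction is only 1.1-fold, so there's no evidence of NF-kB activation.

I'll check scatter in the existing files first, though it's only a rough size proxy. On Monday I'll set up both lines with DMSO or palbociclib, keeping controls subconfluent and including TNF at harvest. I'll normalize GFP to Coulter volume or a far-red succinimidyl ester total protein stain on fixed, permeabilized cells. A GFP western loaded by equal protein is the fallback.

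If normalized GFP is flat, the panel becomes intact over mutant reporter, with TNF as the positive control.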